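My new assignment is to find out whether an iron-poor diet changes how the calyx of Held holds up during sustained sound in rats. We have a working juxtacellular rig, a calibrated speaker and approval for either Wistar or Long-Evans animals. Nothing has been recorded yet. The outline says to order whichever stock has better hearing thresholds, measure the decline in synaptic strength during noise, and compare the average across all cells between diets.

Good thresholds will not tell me whether there is any decline left to measure. A calyx that fires rapidly in silence is probably partly depressed already. In mice, 129S2 × C57BL/6J hybrids fire about twice as fast at rest as C57BL/6J and barely depress further with sound. That evidence is limited, and it cannot tell me which rat to buy, so I need a pilot before the main order.

I will record normally fed animals of both stocks at the intended age and under the intended anesthetic, checking hearing by auditory brainstem response. Every recording will begin with enough silence to establish a spontaneous rate.

As a starting protocol, I will use 4 s sweeps containing a 400 ms broadband burst at 80 dB SPL and another burst 40–1280 ms later for recovery. I must confirm that sound holds firing well above the resting rate. Strength will be the steepest rise of the extracellular EPSP, whose peak is lost in the spike. I will express its mean during the closing 50 ms as a fraction of its pre-sound value.

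Simple depletion predicts that this fraction is approximately (1 + fτ × resting rate) / (1 + fτ × driven rate), with f the share used per spike and τ the recovery time constant. Plotting the fraction against resting rate will show where depression disappears. I will choose the stock that supplies more quiet, clearly depressing cells, and set animal numbers from their yield.

The mouse boundary of 20 Hz is only a first guess. I will fix the rat boundary from the pilot, then compare diets separately below and above it, because an overall average could bury an effect. Finally, I will compare resting and driven rates between diets. If iron deficiency changes cochlear activity, apparent depression could shift without any change in the release machinery.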